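Allowing for inflated Fst from DNA pools on SNP arrays

Allele frequencies from pooled Atlantic salmon DNA on a SNP array give higher Fst than individual genotypes of the same fish. Expect pooling one population to add roughly 0.01 to a genome-wide Fst near 0.06 (about 15%), and 0.02 to an Fst near 0.3 at markers selected for divergence (about 6%). This happens despite technical replicates, probe-specific correction and an r² above 0.99 against true frequencies. Pools held out from marker selection share the bias.

Simulations built on these frequencies may therefore overstate a panel's power to classify hybrids, though the effect on accuracy is not established and could be small. Pools remain a workable way to find divergent markers, and individually typed populations need no pooling adjustment. Whether the inflation is similar with other species, other platforms or two fully pooled populations is not established.

Independent random error in pool frequencies raises expected Fst, though its share of the gap is unknown. Rare shared alleles reading as absent may also contribute, but this has not been shown. Distortion across all frequencies could be responsible instead, in which case correcting only apparently fixed markers would not suffice.

To check, individually genotype the members of one or two pools at the panel SNPs. Calculate Fst both ways against the same comparison population. If pooled Fst is no higher, skip the pooling adjustment. If it is higher, note the gap and follow the steps below. If you cannot check, follow them anyway.

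This adjustment lowers simulated Fst and is a workable precaution against both pooling and sampling error, but it is not proven to predict real accuracy better.

1. In each population estimated wholly or partly from pools, replace frequencies of 0 and 1 with 0.025 and 0.975. If you have paired data, let the true frequencies of alleles scored as absent guide these limits.

2. For each frequency f in those populations, draw from Beta(kf, k(1 − f)), with k = 200. Keep the first draw that lies closer than f to the other parental population's frequency.

3. Simulate the parental populations and confirm that panel Fst has fallen. A reasonable but untested target is a drop at least as large as your measured gap, or about 7% without one. Lower k for a stronger shift.

4. Simulate hybrid assignment with and without the adjustment.

Whether or not you adjust, address marker selection bias separately by repeating the simulation with populations that played no part in choosing the SNPs.

Accept the panel if it meets your accuracy requirement in all these simulations. If it passes only without adjustment, genotype the parental samples individually and reassess it before use.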